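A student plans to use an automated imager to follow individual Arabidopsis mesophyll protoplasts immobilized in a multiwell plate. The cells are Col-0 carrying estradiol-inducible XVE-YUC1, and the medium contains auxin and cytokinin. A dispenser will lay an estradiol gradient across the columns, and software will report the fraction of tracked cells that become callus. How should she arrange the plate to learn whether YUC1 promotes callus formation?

1. Can the column without estradiol serve as her only control?

No. Uninduced XVE-YUC1 protoplasts already form callus more often than wild type, probably because slight leaky expression supplies helpful auxin.

2. What would happen if the software normalized everything to that column?

The existing gain would vanish from the output, so a helpful gene could appear inactive or inhibitory, however accurately the cells were tracked.

3. Which layout answers her question?

She should put wild-type and transgenic wells in every column, including untreated and vehicle columns, match DMSO across treated wells, and compare genotypes within each column.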